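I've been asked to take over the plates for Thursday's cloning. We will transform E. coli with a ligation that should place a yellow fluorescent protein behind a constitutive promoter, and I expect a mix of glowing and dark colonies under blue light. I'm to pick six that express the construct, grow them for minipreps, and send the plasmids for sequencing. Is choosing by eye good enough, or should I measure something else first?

A hurried note saying "bright, therefore soluble" would claim too much. I know that a fluorescent protein can light up E. coli while most of it sits in aggregates. Experience at the bench also says that a sonicated lysate can make such a protein pass for soluble, though that varies from lab to lab. If I were ranking solubility, I would check by lysing halves of the same cultures with and without sonication. I'd use B-PER detergent alone for a tentative order, and take the front-runners to size-exclusion chromatography.

But what does Thursday's decision rest on? I only need to know which colonies express the construct. A colony that fluoresces is making the protein, whether that protein is dissolved or aggregated. What I carry forward is plasmid DNA, and sequencing will tell me whether the insert is correct. Fractionating the cells would not change which colonies I choose.

I'll compare the plate with nonfluorescent cells under the same light, pick six well-separated glowing colonies, record them as expressing, and start the miniprep cultures.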